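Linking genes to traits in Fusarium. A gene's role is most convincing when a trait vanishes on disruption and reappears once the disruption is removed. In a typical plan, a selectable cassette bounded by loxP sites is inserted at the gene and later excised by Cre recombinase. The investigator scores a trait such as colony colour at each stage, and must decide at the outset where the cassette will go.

A short intron looks convenient, but excision leaves a 34 bp loxP scar. In Fusarium, this can substantially impair the gene even when the splice signals are preserved. A scar just upstream of the start codon allows much better recovery, and the cassette switches the gene off from either site. Results differ between labs, so compare the trait's onset and intensity in confirmed excisants beside the wild type. By default, insert about 7 bp upstream, expect the trait largely to return, and use another site or scarless replacement if it falls short.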